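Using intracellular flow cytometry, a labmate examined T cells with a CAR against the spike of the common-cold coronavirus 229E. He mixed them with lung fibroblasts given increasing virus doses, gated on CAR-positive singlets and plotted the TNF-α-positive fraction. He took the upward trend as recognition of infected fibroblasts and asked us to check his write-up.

Such trends arise when infected cells, free spike-bearing virions or both stimulate the CAR. Each becomes more plentiful with dose, and gating cannot reveal which acted. He should repeat the staining without fibroblasts, using purified virions at zero and 0.5–8 infectious units per T cell, with irrelevant CAR, non-transduced and anti-CD3/CD28 controls. If virions activate only his CAR, it recognises particles. Whatever the outcome, claiming fibroblast recognition requires another readout, such as specific lysis together with spike staining on unpermeabilised targets. Until then, his write-up should name both possible sources.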